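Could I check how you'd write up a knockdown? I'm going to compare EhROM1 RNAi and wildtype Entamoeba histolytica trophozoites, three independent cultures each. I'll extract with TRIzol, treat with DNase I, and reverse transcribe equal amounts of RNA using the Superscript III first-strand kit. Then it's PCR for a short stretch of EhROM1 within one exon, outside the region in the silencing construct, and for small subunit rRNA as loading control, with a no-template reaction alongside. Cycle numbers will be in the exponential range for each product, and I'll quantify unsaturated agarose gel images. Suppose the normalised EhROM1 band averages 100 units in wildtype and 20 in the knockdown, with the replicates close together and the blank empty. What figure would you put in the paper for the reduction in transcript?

Your primers would also amplify genomic DNA, which a no-template blank cannot reveal, so I would first ask whether that could explain the remaining 20 units. Roughly, TRIzol carries over a few percent of the DNA and DNase removes 99% or more of that. Even with tens of gene copies per trophozoite, this leaves around 0.01 copies per cell or fewer, against perhaps one to tens of cDNA copies. Contributing even five units would take a poor digestion or very scarce transcript. A minus-RT lane is a cheap confirmation, and any shared background would make you understate the knockdown.

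The other concern is that rRNA is thousands of times more abundant than the target and could plateau, hiding unequal input. You have dealt with that by using equal RNA, exponential-range cycling for each product and unsaturated images. The amplicon also lies outside the construct, so the construct's own RNA won't be counted directly.

I would report an approximately 80% reduction, writing that "EhROM1 transcript was reduced to about 20% of wildtype by semi-quantitative RT-PCR, normalised to small subunit rRNA", with the standard deviation from your three cultures per line.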